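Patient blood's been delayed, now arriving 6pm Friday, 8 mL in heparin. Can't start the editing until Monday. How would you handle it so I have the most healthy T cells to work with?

I'd isolate PBMCs on Friday night and freeze them, because whole blood deteriorates badly over a weekend.

- Dilute 1:1 in PBS and spin over Ficoll at 400 g for 30 minutes at room temperature, brake off. Expect roughly 8 to 16 million cells, fewer if lymphopenic.
- Wash twice, freeze in 90% serum with 10% DMSO, and cool to −80°C in a controlled-rate container.
- Thaw on Monday, rest for a few hours, activate, and edit on Wednesday.

If Monday is for electroporation itself, activate fresh on Friday instead, using CD3/CD28 beads and 100 IU/mL IL-2 at a million cells per mL. That gives ideal timing and avoids freezing losses. Remove the beads before editing.

If nobody can stay, keep the blood at room temperature and process it early on Saturday.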